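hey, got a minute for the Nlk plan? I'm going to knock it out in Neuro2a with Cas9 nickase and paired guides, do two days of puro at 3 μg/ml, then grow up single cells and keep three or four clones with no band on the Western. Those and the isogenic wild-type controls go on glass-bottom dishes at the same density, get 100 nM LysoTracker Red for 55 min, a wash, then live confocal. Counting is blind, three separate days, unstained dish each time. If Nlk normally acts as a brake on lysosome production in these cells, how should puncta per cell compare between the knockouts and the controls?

Removing a brake on lysosome production should increase the number of acidic compartments, provided that their turnover doesn't rise equally. The question is whether anything else separating knockouts from controls could mimic or hide that increase.

The first candidate is clonal history. Neuro2a cells are heterogeneous, and each knockout has passed through editing, puromycin and a single-cell bottleneck. Those effects cancel only if the controls were treated likewise. However, paired nickases make off-target mutations uncommon, because an isolated nick is usually repaired faithfully, and two days of puromycin lie weeks behind the cells at imaging. Random clonal variation could shift one line appreciably, but to create or erase the result it would have to shift three or four independent clones in the same direction, by about as much as Nlk loss does. That is unlikely unless the true effect is small or the control is a single unusual clone. Comparing clone by clone, ideally against several mock-edited clones, covers this.

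The second candidate is the readout. Equal plating density doesn't guarantee equal cell size, and LysoTracker detection depends on acidity, so larger cells or brighter vesicles could raise counts. Prolonged loading can also slightly raise lysosomal pH. However, 100 nM for 55 minutes is an ordinary exposure shared by both groups, and nothing given suggests a size or pH difference large enough to override increased production. Cell area can be checked in the same images.

The knockouts should therefore show more LysoTracker-positive puncta per cell than the wild-type controls, consistently in direction across clones but varying in size. The premise doesn't fix the fold change. The plan is sound as it stands, and reversal on re-expressing Nlk would strengthen the attribution.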